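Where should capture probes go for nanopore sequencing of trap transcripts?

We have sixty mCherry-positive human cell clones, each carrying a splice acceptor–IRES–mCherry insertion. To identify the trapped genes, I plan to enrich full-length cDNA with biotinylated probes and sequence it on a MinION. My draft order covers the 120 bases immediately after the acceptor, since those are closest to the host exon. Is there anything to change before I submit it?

Move the probes into the mCherry coding sequence, avoiding stretches shared with other markers. A clone can fluoresce while splicing skips your designed acceptor for a cryptic one just before mCherry. That removes your proposed target along with the IRES, so you would capture nothing useful, or only minority transcripts that match the design. Find mCherry in the reads in both orientations, follow it upstream until the cassette match ends, and map the host sequence beyond. How often cassettes do this is poorly known, but those junctions will show what yours does.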